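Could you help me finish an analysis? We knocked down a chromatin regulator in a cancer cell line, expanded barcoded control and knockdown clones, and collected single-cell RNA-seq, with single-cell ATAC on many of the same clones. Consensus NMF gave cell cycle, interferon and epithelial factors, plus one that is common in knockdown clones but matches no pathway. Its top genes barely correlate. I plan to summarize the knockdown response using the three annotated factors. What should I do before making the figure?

Test the fourth factor first. When cells derepress different subsets of genes, NMF can collect them in one factor although they hardly resemble each other. Dropping it could erase your commonest response, while naming it as a state would imply false uniformity.

1. Factorize both arms together and normalize usage to sum to one per cell. Check that this factor rises with knockdown and that another captures baseline identity.

2. Take each factor's top 20 genes and the top 5% of cells with nonzero usage. Draw up to 100 cells 200 times, computing median pairwise cell-cell and gene-gene Pearson correlations. Interferon is your coherent benchmark.

3. Repeat the gene-gene calculation in equally sampled usage bins. A variability axis remains incoherent in the highest bin.

4. For clones with at least 20 cells, compute dispersion as median distance to the clone centroid in 30 principal components. Take its Spearman correlation with median usage.

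5. Build the null that makes these numbers interpretable. Permute each gene independently across cells, using 1,500 variable genes plus the factor's top 50. Refit at the same rank on 30 shuffles. Compute each null factor's cell-cell similarity and correlation with the observed dispersion. Look for unusually low similarity and high dispersion correlation, using P = (1 + null values at least as extreme)/(1 + null factors).

6. Correlate every factor's clone-level usage with median ATAC peak entropy across cells, using well-detected regulatory peaks. A positive association specific to this factor is independent support.

7. Confirm that the associations survive depth matching and hold among knockdown clones alone, since shuffling cannot exclude depth artifacts.

If the tests agree, report a "signature-poor axis of transcriptional variability." If it tracks quality, call it technical. Otherwise, leave it unresolved. Evidence for such axes is limited to one regulator in pancreatic cancer lines, so check another line for the same properties, even if the genes differ.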